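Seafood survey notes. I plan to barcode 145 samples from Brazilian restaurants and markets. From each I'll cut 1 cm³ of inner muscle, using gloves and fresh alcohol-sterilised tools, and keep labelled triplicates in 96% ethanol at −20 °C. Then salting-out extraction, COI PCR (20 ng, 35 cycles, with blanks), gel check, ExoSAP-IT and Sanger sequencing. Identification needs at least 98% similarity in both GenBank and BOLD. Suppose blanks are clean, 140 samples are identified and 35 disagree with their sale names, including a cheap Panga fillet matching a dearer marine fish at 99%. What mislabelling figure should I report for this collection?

The obvious figure is 35 of 140 identified samples, or 25%. The five unidentified samples stay out of the denominator because I cannot say whether their labels were right.

The Panga result makes me pause. Substitution usually passes a cheap fish off as an expensive one, and this runs the other way. Could I have swapped a tube or carried over another fish's DNA? Clean blanks argue against contaminated reagents but would not reveal a swap, and a 99% match identifies the DNA without proving which fillet it came from.

Carryover is unlikely to explain it. Inner muscle cut with fresh tools supplies abundant DNA of its own, which should swamp traces from another fish, and substantial mixing would tend to give overlapping Sanger peaks. A swap remains possible, but nothing apart from the price points to one. Fillets also get confused during processing, and surplus or undersized catch can be sold under a convenient name, so mislabelling need not be profitable.

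Even if this result were my error, the count would fall to 34 of 140, or 24.3%. If a reciprocal swap had created two false mismatches, it would be 33 of 140, or 23.6%. Either is still about a quarter. Changing that conclusion would take many handling errors, and I have no sign of those. Should I want to discuss the Panga case individually, a stored replicate can be re-extracted, but the overall figure does not depend on it.

The straightforward reading holds. I will report 25% mislabelling (35 of 140, with a rough 95% confidence interval of 18 to 33%), including the Panga fillet, and state that five of the 145 samples could not be identified. The figure describes this collection and counts disagreement with the sale name, whatever the seller's intent.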